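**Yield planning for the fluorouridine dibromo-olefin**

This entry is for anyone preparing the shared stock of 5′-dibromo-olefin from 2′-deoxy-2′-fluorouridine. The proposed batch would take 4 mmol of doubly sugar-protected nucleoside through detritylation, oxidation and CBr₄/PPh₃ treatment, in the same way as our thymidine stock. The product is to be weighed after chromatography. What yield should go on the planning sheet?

1. Expect almost nothing from that plan. With its base unprotected, this uridine gives extremely low yields and a highly polar compound.
2. Do not schedule heating or extra time, because neither converts that compound.
3. Benzoylate N3 before detritylating, since the free uracil probably undergoes a side reaction.
4. Follow the whole N3-benzoyl procedure, including 3′-TBDPS protection, IBX oxidation, aldehyde drying and cold, premixed CBr₄/PPh₃, because the benzoyl alone is not proven responsible.
5. Enter 50–55% for oxidation plus olefination and 35% overall, or about 1.4 mmol.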